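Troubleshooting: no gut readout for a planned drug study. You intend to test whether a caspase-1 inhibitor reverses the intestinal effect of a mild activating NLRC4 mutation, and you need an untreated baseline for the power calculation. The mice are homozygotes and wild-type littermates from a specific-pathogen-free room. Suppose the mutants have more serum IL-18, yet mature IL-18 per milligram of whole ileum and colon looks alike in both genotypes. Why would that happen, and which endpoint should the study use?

Wild-type intestine has a baseline of IL-18 that depends on the microbiota. Littermate matching equalizes that background and leaves it in place. In homozygous NLRC4 V341A mice, colonized gut can show no clear genotype difference, while germ-free gut shows a mutant excess because wild-type IL-18 nearly vanishes. Your line may behave similarly.

Why the colonized values agree is unsettled. Microbially induced IL-18 might conceal the mutant's share, or colonization might bring both genotypes to one regulated level. Do not base a power calculation on an assumed hidden excess.

First blot whole tissue and colonic epithelium for precursor and mature IL-18, bearing in mind that epithelium may show only precursor. If a systemic drug effect would answer your question, use serum as the endpoint.

If the claim must concern mutation-driven maturation in the gut, allow months for germ-free rederivation. Compare age- and sex-matched littermates of both genotypes under both housings, and confirm cleavage by blot. Adopt the intestinal endpoint only under housing in which untreated mutants clearly exceed wild types.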